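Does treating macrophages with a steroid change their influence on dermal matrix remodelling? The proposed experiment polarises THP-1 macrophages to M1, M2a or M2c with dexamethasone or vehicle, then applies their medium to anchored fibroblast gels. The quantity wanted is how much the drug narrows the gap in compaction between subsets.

Let G be 72-hour compaction with M2c medium minus that with M1 medium. The narrowing is then

N = G(vehicle) − G(steroid).

G depends on when the medium is collected. In one human monocytic line, and possibly others, it is positive for the first 24 hours of polarisation and not clearly different from zero after washout. With no starting gap, N cannot reveal narrowing, so the usual late collection could miss a steroid effect. It follows that N must be estimated for both 0–24 and 24–48 hours.

Early G also includes the direct action of LPS plus IFN-γ on compaction, and early medium carries the steroid along. Therefore, incubate each agent mixture without cells for 24 hours, with and without dexamethasone, and calculate N for those controls. Include plain medium and hold serum fixed.

If late medium preserves the vehicle gap, use it. If only early medium shows a gap that the controls cannot reproduce, measure three batches per condition, rebuild the average secreted factors without agents or steroid, and estimate N from those cocktails.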